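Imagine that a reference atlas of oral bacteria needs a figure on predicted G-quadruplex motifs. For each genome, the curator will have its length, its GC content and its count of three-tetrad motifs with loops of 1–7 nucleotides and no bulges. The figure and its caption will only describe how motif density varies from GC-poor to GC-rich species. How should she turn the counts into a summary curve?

Begin with what the counts must support. When oral genomes are called enriched, the choice of null matters greatly: about four in five calls against genome-wide dinucleotide composition are lost when composition is preserved within 1-kb windows. Such claims need both nulls. This figure only describes observed densities, so there is no enrichment call to lose, and the usual regression is appropriate.

Its form follows from how counts accumulate. A longer genome offers more positions where a motif can start, so divide the count N by the length L in megabases to obtain the density D = N/L.

Each motif requires four runs of three guanines. Meeting twelve guanine requirements together becomes much easier as GC content rises, so densities span a wide range and are best compared as ratios. Taking logarithms turns those ratios into differences, suggesting the approximate model

log D = a + b × GC.

This works well for broad differences among oral bacteria. Any genome with no motifs must be shown separately, since zero has no logarithm. The curator should fit a and b by least squares and plot the genomes with the fitted line.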